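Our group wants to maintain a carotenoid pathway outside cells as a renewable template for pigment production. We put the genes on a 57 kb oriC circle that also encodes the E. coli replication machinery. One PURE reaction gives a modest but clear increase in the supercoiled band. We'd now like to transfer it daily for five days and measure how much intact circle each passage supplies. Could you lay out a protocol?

The most important addition is dextran. In plain mix, shortened circles can emerge, borrow the parent's proteins and outgrow it. They probably originate through breakage and religation during the reaction, so restricting their formation may preserve your pathway without compartments.

1. Find out what limits your yield. Supplement the complete 57 kb circle with purified replication proteins, first in groups and then individually. Primase and single-stranded DNA-binding protein are likely shortages. Raise their expression through codon optimization or translation-enhancing N-terminal tags.

2. Flank oriC with inward-facing ter sites, and provide Tus, RecG, RecJ and exonucleases I, III and V. This reduces aberrant replication but will not by itself stop shortened circles.

3. From the first day, include 8% (w/v) dextran 200,000 in every reaction and its outer buffer. Begin with clean template, as dextran is not known to eliminate existing competitors.

4. Set up 10 µl at 50 pM template against 150 µl across a 6–8 kDa membrane. Shake at 37°C for nine hours. Carry a dextran-free control through at least three passages, because the first ones may look identical.

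5. After each passage, dilute a sample fivefold in replication buffer containing supercoiling and repair enzymes and RNase A. Give intermediates 15 minutes at 37°C to finish.

6. Measure the full-length supercoiled band against a dilution series on 0.5% agarose. Expect some linear and well-bound DNA too.

7. Divide output by input, and dilute the unpurified reaction by that factor into fresh mix. Add up the base-2 logarithms of these factors to obtain total doublings.

8. Look for stable yields and late lanes that resemble early ones. Sequence the last product, since origin mutations can spread without altering size.

Support for this approach is limited to one dextran condition and short series, so use your control to check that it helps your construct. Gels can overlook rare deletions, and longer maintenance may still require droplets.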